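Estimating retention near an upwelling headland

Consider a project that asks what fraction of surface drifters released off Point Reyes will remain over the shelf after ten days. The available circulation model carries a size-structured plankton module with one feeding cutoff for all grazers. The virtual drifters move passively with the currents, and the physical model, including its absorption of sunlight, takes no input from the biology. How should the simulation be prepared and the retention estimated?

Check the modeled currents first, because they determine where every drifter goes. Compare surface velocities with coastal radar and moorings, paying particular attention to the upwelling jet and to reversals when the wind relaxes.

The plankton module would need its own check if the question involved the living community. In at least one upwelling model, grazers that share a low-prey refuge leave diatoms as the smallest part of phytoplankton biomass, even when chlorophyll looks reasonable. A modeler who found too few diatoms would try a feeding threshold of 0.012·V^0.27 mmol C/m³, with V the grazer's volume in µm³, and would expect to lose most large zooplankton. Here the drifters are passive and the biology has no influence on the physics. No grazing setting can change a trajectory, so the standard procedure applies.

1. Define the shelf by a fixed boundary, such as the 200 m isobath, with northern and southern limits. Decide beforehand how to count drifters that strand or that leave and return.
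2. Save velocities often enough to resolve the motions that matter. Hourly output is a common choice when tides are included.
3. Release drifters at the intended depth across the source area, on many dates that cover both upwelling and relaxation.
4. Integrate their paths for ten days with an accurate scheme, such as fourth-order Runge–Kutta. Confirm that halving the time step and doubling the number of drifters barely change the retained fraction.
5. For each release, divide the number on the shelf at day ten by the number released. Report the variation among dates, since drifters launched together are not independent.
6. Compare displacement and spreading with real drifter tracks where these exist.

For this project, leave the grazing formulation as it is and spend the validation effort on the currents.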